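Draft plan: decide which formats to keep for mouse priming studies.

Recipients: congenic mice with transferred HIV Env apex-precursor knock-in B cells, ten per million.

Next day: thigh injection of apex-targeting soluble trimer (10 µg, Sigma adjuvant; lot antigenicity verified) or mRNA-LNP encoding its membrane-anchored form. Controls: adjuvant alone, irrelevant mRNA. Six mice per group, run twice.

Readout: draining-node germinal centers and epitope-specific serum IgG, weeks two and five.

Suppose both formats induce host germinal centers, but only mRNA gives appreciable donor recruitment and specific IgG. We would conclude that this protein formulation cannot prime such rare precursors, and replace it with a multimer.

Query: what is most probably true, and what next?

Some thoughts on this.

With six mice per group and a repeat, I would believe the difference. The mRNA response shows that the transferred cells survived and can respond, and verified antigenicity makes a bad protein lot unlikely. Two time points also make a simple delay less plausible.

What remains open is whether intact trimer ever met those cells. At ten per million, a single lymph node holds very few precursors at any moment. Some of a protein bolus in the thigh stays at the site, some is degraded, and some passes briefly through a few nodes. The apex epitope depends on an assembled trimer, so it may disappear before enough rare cells circulate through. The mRNA keeps supplying fresh, multivalent antigen for days. Host germinal centers do not settle this, because plentiful host cells can respond to the exposed base, breakdown products or the adjuvant.

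Low avidity and host competition could indeed defeat the soluble trimer, and a multimer might help with both. But your comparison changes valency, persistence and distribution together, using one injection site. Given intraperitoneally, the same formulation should have better access to the spleen, where far more of the transferred cells reside. It could plausibly prime there without any redesign. The absent serum IgG argues against a strong response already hidden in the spleen, but says little about what another route would achieve.

My reading is that mRNA is the better primer by thigh injection, while the protein's failure is more likely conditional on delivery than absolute. I am sure the broader conclusion is unsupported, and only moderately confident of a rescue. Keep the mRNA, and before replacing the protein, compare intraperitoneal with thigh injection at the same dose, adjuvant and precursor frequency, reading donor germinal center cells in spleen and nodes alongside serum IgG. Move to the multimer if that also fails.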